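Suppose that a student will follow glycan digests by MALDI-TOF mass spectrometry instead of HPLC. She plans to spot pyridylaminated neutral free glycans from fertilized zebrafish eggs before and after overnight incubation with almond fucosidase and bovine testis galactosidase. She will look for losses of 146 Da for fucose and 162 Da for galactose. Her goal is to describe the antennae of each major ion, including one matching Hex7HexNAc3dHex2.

Question 1: What stands out about Hex7HexNAc3dHex2?

Answer: It has more hexoses than the core and one galactose per antenna account for. In zebrafish eggs this points to a Galβ1-4Gal cap, though the assignment leans mainly on composition and resemblance to known structures.

Question 2: If its mass stays constant while ordinary controls digest, does it lack terminal β1-4 galactose and α1-3 fucose?

Answer: That does not follow. Glycans assigned this cap can resist both enzymes, although the degree of resistance has yet to be measured. Changing the detector does not change what the enzymes leave behind.

Question 3: What would justify calling those residues absent?

Answer: She needs an independent structural method or a digest validated on the cap. She should treat an authentic capped, fucosylated glycan with each enzyme beside Lewis x and Galβ1-4GlcNAc controls, at normal strength and at ten times that, just to see whether more helps. The mass losses must show that the capped antenna was cleaved. Failing that, she should report the ion as "resistant, unresolved" and pursue MS/MS against standards.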